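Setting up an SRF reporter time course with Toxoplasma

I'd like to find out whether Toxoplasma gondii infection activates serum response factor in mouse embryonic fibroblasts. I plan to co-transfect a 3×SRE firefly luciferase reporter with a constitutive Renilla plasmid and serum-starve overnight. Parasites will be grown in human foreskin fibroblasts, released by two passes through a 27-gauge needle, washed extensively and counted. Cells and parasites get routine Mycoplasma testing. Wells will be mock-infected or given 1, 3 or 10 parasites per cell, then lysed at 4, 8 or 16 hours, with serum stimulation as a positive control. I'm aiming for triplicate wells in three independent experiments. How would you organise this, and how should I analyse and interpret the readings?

The inoculum can carry more than parasites. Serum from the fibroblast culture is a potent SRE stimulus, and needle passage releases host material. Activation would probably require something like a few tenths of a percent serum, whereas three washes of roughly fiftyfold each would reduce 10% to below 0.001%. Soluble carryover should therefore be negligible, provided the final suspension uses starvation medium. Some debris can pellet with the parasites, so the appropriate mock is uninfected fibroblast material, needle-passed and washed identically.

Endotoxin could stimulate MAP kinases through TLR4 in these cells, but it would need to be present at an active concentration after washing. Clean cultures and tissue-culture-grade reagents offer no likely source, and the matched mock shares those reagents. It is an unlikely explanation for a response.

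Infection could also change Renilla output, through promoter effects or cell damage. A false twofold induction would require Renilla to halve while firefly stayed constant. This is most conceivable at ten parasites per cell and 16 hours, although that is still before the usual wave of parasite egress. Inspecting both raw signals will reveal it.

The plan is sound. Transfect one batch of cells per experiment, starve overnight, and give mock, the three doses and serum in equal volumes with identical handling. Include every condition at each time, giving 45 wells plus untransfected blanks. Subtract background, divide firefly by Renilla in each well, average the triplicates, and express each mean relative to its time-matched mock. Analyse log ratios by dose and time, with experiment as a block. A dose-related increase driven by firefly, with a working serum control, indicates that infection activates SRE-dependent transcription, and a mutated SRF-binding site or SRF knockdown would confirm the attribution. A flat response despite verified infection and serum induction means no detectable activation over 4 to 16 hours.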